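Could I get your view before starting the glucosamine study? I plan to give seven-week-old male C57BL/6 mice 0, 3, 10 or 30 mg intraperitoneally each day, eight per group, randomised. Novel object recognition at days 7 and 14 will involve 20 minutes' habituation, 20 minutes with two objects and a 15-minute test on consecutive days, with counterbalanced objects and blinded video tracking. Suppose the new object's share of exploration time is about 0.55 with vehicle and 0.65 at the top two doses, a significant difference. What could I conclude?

If a conclusion of better memory later proved wrong, the fault would have to lie in something that randomisation, counterbalancing and blinded tracking cannot see. The obvious candidate is an effect of treatment on exploration itself. The doses are roughly 130, 430 and 1,300 mg/kg, so some sluggishness or altered activity is conceivable. However, the index is a proportion, and exploring both objects more or less leaves it unchanged. Very little exploration would mainly add noise, and sluggishness during training would tend to weaken recognition. To create a rise from 0.55 to 0.65, altered activity would have to favour the new object selectively or substantially increase learning time. Twenty minutes of training gives ample exposure, making this an unlikely explanation unless the tracking shows large group differences.

A step further back is the injection. In an assumed 0.2 mL, 30 mg of glucosamine hydrochloride would be acidic and roughly four to five times isotonic, which ordinary saline would not match. Discomfort or arousal could then affect performance. Yet discomfort more often suppresses novelty seeking, and the same gain at 10 mg, with a third of the solute load, argues against irritation driving the result. Neutralising fresh solutions and keeping tonicity as close as practical is still sensible.

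Finally, reusing objects at day 14 would make the supposedly new object familiar. This would chiefly shrink preference, and a fresh object set avoids it.

The supported conclusion would be that daily intraperitoneal glucosamine at 10 and 30 mg improved 24-hour object recognition in young male C57BL/6 mice, by about ten percentage points, most plausibly through better recognition memory. Total exploration, distance travelled and each group's comparison with 0.50 should accompany it. The result would not distinguish acquisition from consolidation or retrieval, or establish a benefit from oral supplements.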